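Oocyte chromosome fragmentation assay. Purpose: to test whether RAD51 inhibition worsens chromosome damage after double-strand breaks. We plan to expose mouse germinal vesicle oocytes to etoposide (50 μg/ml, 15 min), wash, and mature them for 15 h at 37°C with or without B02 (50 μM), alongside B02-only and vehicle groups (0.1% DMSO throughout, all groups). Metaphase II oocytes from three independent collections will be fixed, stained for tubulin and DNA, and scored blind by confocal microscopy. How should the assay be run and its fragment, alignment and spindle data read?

DMSO can disturb oocyte spindles, but generally at percent concentrations, roughly ten or more times the level used here. At 0.1% in every group, it is unlikely to distort the baseline or explain a drug difference. Holding that level requires stocks of at least 50 mg/ml etoposide and 50 mM B02, which are applied sequentially.

The culture vessel deserves more attention. B02 is lipophilic, so a conventional microdrop under a much larger volume of mineral oil could lose much of its drug over 15 hours, giving a false negative. No overlay is specified, and the risk is easily avoided with oil-free wells in a humidified incubator.

Etoposide also does more than generate fragments: its breaks can activate the spindle assembly checkpoint and hold a substantial share of oocytes in meiosis I. If B02 increases that arrest, the worst-damaged cells will be missing from the metaphase II sample, understating its effect. Maturation counts are therefore needed beside the damage scores.

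The four-group design can answer the question. Keep oocytes arrested during etoposide exposure, wash out both etoposide and the arresting agent thoroughly, and mature them without oil. Keep them warm until fixation, since cooling depolymerises spindles. Record degeneration, germinal vesicle breakdown and polar body extrusion, and stain arrested oocytes as a separate category. In complete confocal stacks, score detached DNA pieces separately from whole misaligned chromosomes, excluding the polar body, and measure plate width and spindle shape. RAD51-dependent protection is supported if B02 increases fragmentation more after etoposide than it does alone. Misalignment with normal spindles fits chromosome damage, whereas abnormal spindles with B02 alone suggest an additional drug effect. Unchanged fragmentation accompanied by greater arrest should not be read as a negative result.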